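A transporter stops working without calcium, so calcium must regulate it. That inference can fail in negatively charged vesicles at low salt, where magnesium restores uptake just as well, probably by stabilising the membrane.

Similarly, light above a buffer blank seems to prove that delivery particles contain a luminescence-tagged protein. But untagged particles also give light, possibly by weakly activating the detection enzyme. Both comparisons need a substitute that lacks only the special property.

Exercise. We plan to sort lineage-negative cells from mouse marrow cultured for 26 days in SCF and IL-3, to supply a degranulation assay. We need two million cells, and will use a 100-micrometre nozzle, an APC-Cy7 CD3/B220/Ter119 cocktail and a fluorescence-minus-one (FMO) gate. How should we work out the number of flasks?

Solution. The gate comes from a tube with nothing in the cocktail's place. Whenever a control is simply empty, generic effects of the missing material appear specific. The FMO corresponds to the buffer blank, and an irrelevant antibody to the untagged particle.

The mast cells that dominate by day 26 bind antibodies nonspecifically, and their broad, dim population extends past the FMO boundary. We would discard cells we want and overestimate the flasks required. Hypothetically, if 80% are mast cells and half cross, we lose 40% of the culture.

Run a pilot with the complete panel, substituting controls matched for isotype, fluorochrome and concentration for the cocktail. Suppress binding with heparin alongside Fc block in both control and sample, checking separately that it leaves degranulation intact. Gate above the isotype's dim population. Then divide two million by the cells recovered per flask through that gate.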